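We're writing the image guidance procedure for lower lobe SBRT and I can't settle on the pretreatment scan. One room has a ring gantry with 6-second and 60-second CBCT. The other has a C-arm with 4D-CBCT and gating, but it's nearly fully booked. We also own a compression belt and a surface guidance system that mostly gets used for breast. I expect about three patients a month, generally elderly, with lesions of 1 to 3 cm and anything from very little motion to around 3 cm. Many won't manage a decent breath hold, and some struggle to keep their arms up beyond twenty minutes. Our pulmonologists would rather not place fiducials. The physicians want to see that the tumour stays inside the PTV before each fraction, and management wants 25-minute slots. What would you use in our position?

I'd make the 60-second CBCT on the ring gantry your default, and reserve the C-arm for the few patients whose motion stays large. A minute averages over roughly 15 breaths and compares well with the planning average CT. Six seconds catches only one or two, and with large, exhale-weighted motion it can show little more than the tumour at exhale. That image looks convincingly dense and well inside the PTV, so don't use it to confirm free-breathing coverage.

I'd write the procedure this way, treating the thresholds as starting points:

1. Simulate with 4DCT in a vacuum bag. If motion exceeds 10 mm, try the belt and rescan, keeping it only if it helps and is tolerated. Record its position and pressure.
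2. For residual motion up to about 15 mm, use the ring gantry with an ITV plus 5 mm, provided the lesion is clearly visible on the average CT.
3. Use the C-arm with 4D-CBCT for larger motion, or for small, faint lesions and those merging with the diaphragm. Add exhale gating if the ITV compromises organ doses, and book a longer slot.
4. Before each fraction, check the spine, then match the tumour to the average CT. Have the physician confirm coverage using the ITV and PTV overlays. The inhale end will look faint, so move uncertain cases to 4D-CBCT, which shows the excursion directly.
5. Rescan after large corrections or suspected movement, and after the first fraction to check drift.

With VMAT and a flattening filter free beam, allow about six minutes for setup, five for imaging and review, and five for delivery. That fits both the slot and the arm limit, but book 40 minutes for day one. Raise the arms last, and plan with one or both down for anyone who struggles at simulation.

Surface guidance is useful for catching patient movement if it's in that room, but it can't confirm tumour position. The 6-second scan suits the occasional patient with a reproducible breath hold who is also planned and treated that way.

Before going live, test your motion cutoff on a moving phantom with an irregular trace. Include long exhale pauses and a 1 cm target, and compare both presets with the MIP. The fast scan's envelope can collapse abruptly, possibly once travel exceeds the target's diameter, though that limit is uncertain across sizes and in patients.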